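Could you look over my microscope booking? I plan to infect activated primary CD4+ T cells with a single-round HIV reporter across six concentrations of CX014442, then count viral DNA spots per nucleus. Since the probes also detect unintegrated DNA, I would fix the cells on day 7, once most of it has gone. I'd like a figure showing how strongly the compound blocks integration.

Your spot counts could rise with dose. In these cells, untreated copies decline steeply between days 3 and 7, probably because expressing cells get outgrown, but they persist above this drug's IC50. Imaging earlier would still count unintegrated DNA, so collect pellets on both days for nested Alu-LTR qPCR. Normalize to CCR5 and correct for background with uninfected cells and reactions lacking Alu primers. Divide late by early copies for replicate vehicle and drug cultures; ratios that vary with dose mean timing matters. Show both curves, with day 3 as your provisional measure of integration.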